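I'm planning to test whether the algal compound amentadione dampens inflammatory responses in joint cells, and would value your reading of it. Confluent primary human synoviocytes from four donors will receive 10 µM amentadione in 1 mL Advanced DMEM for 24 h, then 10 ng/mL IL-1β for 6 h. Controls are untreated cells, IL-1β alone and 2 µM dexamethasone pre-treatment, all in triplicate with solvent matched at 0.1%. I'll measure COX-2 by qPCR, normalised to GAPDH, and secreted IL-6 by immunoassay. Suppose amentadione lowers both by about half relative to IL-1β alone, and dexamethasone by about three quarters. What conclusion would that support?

Thirty hours with a lipophilic algal compound could injure synoviocytes, and fewer working cells would secrete less IL-6. To explain your result through cell loss, though, about half the monolayer would have to go, which should be obvious under the microscope and in RNA yield. Cell loss would also not readily halve COX-2 relative to GAPDH, since that ratio describes the cells that remain. Sublethal stress could suppress inducible genes, but nothing here points to it. Similar raw GAPDH Cts from equal fractions of each lysate, alongside a parallel LDH measurement, would make substantial damage easy to dismiss.

The medium and solvent also deserve a thought. Advanced DMEM contains albumin and antioxidants, which could bind or react with some amentadione, and the plastic may take up a little. These would mainly lower the free concentration and understate potency. The solvent is matched at a low 0.1%, so it cannot reasonably account for the difference between groups.

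Finally, carried-over compound might interfere with the IL-6 immunoassay. It would need to halve the signal after sample dilution, and would still leave the independent fall in COX-2 mRNA unexplained, so this is an unlikely explanation.

The result would support the conclusion that pre-treatment with 10 µM amentadione dampens the IL-1β response of primary human synoviocytes, roughly halving COX-2 expression and IL-6 secretion. Dexamethasone confirms that the response can be suppressed in your system, and amentadione achieves about two thirds of its inhibition at the concentrations tested. That is evidence of a preventive anti-inflammatory effect in culture, while the mechanism, relative potency and ability to reverse established inflammation would need separate experiments.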